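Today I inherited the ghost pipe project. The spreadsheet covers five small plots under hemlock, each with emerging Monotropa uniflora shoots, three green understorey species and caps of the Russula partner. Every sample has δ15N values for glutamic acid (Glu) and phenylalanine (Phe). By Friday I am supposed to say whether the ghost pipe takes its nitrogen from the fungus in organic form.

First I must compare each amino acid on its own: ghost pipe minus the plot's green mean, then ghost pipe minus Russula. I cannot treat Phe as a fixed baseline, because such plants can push it 10–20‰ or so past the fungus while Glu stays put. A trophic position built on Glu minus Phe would therefore suggest autotrophy.

I will report support if both clearly exceed the green plants' spread and Phe shows the larger rise over Russula. Those fungal offsets are thinly documented, so I will check consistency across plots.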